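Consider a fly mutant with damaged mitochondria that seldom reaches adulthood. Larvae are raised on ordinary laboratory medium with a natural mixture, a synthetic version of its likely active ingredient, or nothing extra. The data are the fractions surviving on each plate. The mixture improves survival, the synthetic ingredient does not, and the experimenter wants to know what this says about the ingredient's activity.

Most people would subtract control survival from supplemented survival and read zero as inactivity. Consider what that difference contains.

Ordinary medium often includes nipagin, a preservative that can harm mitochondria. Let B be baseline survival, N the loss from nipagin, R the ingredient's net benefit, and M any extra loss when ingredient and nipagin meet.

With nipagin, control survival is B − N and supplemented survival is B − N + R − M. Subtraction removes N but leaves R − M, so zero can conceal a substantial benefit. Replication cannot separate these terms, and the mixture may succeed because its own M is small.

Without nipagin, the groups give B and B + R, whose difference is R. Therefore:

M = benefit without nipagin − benefit with nipagin.

Before rejecting or reformulating the ingredient, run all three treatments on both media at unchanged doses. Include healthy flies to expose toxicity, and estimate M's uncertainty from replicate plates. Evidence for such masking is limited to one mutant, so measure M in yours.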